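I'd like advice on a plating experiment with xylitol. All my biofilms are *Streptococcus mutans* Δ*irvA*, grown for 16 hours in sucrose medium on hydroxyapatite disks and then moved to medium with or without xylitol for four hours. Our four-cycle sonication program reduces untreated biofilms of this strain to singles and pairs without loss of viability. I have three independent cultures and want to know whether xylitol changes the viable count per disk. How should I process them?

Use your four-cycle program on both groups. Dispersal needs recalibrating when a treatment toughens the biofilm, as xylitol can in wild-type cells, apparently through a lectin that binds them to the matrix. Leftover clumps would then depress colony counts. However, that response to xylitol requires *irvA*, which your strain lacks, so its treated biofilms should break up normally.

Sonicate each disk in the same volume, plate serial dilutions, and calculate colony-forming units per disk. Compare the log counts, pairing treated and untreated disks from each independent culture.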